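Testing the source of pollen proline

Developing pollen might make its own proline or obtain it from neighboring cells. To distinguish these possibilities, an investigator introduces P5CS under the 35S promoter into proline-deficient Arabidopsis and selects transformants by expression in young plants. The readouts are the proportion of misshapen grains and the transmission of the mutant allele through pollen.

The test requires extra proline at the time pollen develops. However, 35S-driven P5CS expression can collapse around flowering, apparently by silencing. Protecting plants from stress then biases the result against rescue, while rejecting affected lines may exhaust the material.

The remedy is to apply 100 mM NaCl (5.84 g/L) twice a week from the beginning of flowering to the end of the experiment, however well the rosettes expressed. Floral proline can return to about normal without obvious added pollen damage.

Wild type, untransformed mutant and transformants are each grown under both watering regimes, since salt also induces native P5CS1. The mechanism is unknown and the evidence limited, so recovery must be confirmed in at least three inflorescence samples per group. Treated transformants should lie well above treated mutants and near untreated wild type.

Only flowers formed during treatment are scored. Abnormal wild-type pollen calls for less salt, and a promoter-GUS reporter reveals shifts in expression pattern. Because recovered proline need not reach the grains, broad conclusions also require tapetum-specific and pollen-specific drivers.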